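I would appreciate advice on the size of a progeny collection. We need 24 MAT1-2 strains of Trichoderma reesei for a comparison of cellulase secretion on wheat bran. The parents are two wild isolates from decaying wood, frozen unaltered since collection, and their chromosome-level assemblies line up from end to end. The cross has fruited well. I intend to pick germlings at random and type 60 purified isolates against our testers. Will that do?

Yes, go ahead with 60. Mating types can depart from 1:1 when a parent is heavily mutagenized or rearranged, as RutC30 is, because some meiotic products may die before you can pick them. You would then size the collection from the frequency among all viable progeny of that cross, never from the best producers. Your parents are unaltered wild isolates with matching chromosomes, so one half is the sensible expectation. Sixty isolates should give about 30 MAT1-2 strains, with roughly 95% assurance of at least 24.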